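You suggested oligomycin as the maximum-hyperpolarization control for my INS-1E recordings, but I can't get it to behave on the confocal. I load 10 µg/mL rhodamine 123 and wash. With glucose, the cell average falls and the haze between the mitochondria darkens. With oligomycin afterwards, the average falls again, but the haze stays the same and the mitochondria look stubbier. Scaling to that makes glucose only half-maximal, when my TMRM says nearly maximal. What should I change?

Stop scaling to the whole-cell oligomycin response, which was the wrong maximum to suggest for this readout. Your TMRM is probably right. The haze is cytosolic dye, and it darkens with glucose because hyperpolarizing mitochondria take it up. Unchanged haze after oligomycin means little further uptake. Oligomycin can dim the mitochondria themselves, and since they supply most of the light, the average falls without hyperpolarization. Their stubbier shape suggests a structural change that may increase quenching or move them out of the optical section.

Reanalyse your recordings using small nuclear regions, which follow cytosolic dye. Confirm on a maximum projection over time that mitochondria never enter them. Subtract background and normalize to the low-glucose baseline. I would expect a clear glucose response with little added by oligomycin. Check that the nuclear signal stays above background in high glucose, since a signal at the detection floor would also look flat. Track the mitochondria separately in a spatially high-pass filtered copy, where dimming alongside a flat nuclear trace identifies the artifact.

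Next time, open the pinhole or sum a z-stack through the whole cell. If the second drop disappears, it was sectioning, and if it persists with a flat nuclear trace, quenching is the likely cause. Keep laser power low, since light also fragments mitochondria, and finish with 1 to 2 µM FCCP to confirm that the nuclear signal rises.

For the actual size of the response, use about 10 nM TMRM throughout, calibrated alongside a plasma membrane potential indicator, because both glucose and oligomycin shift that potential in INS-1E cells.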